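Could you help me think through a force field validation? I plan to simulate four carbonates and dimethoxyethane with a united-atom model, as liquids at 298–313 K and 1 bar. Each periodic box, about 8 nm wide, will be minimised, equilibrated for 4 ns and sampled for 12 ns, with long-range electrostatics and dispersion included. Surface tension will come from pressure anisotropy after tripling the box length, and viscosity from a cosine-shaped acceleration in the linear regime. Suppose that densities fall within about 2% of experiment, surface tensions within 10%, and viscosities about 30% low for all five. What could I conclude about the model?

Let's start by asking whether 12 ns could leave enough random scatter to spoil the comparison. An 8 nm box holds roughly three to four thousand molecules, and these liquids reorient in picoseconds to tens of picoseconds, so we sample hundreds of relaxation times or more. Density should be precise to well under 1%. Surface tension is noisier because the pressure fluctuates strongly, but we might expect an uncertainty of roughly 1 mN/m against values of about 25 to 50. That limits how finely we rank small errors, without undermining agreement at the 10% level. Driven-flow viscosities should be good to roughly 5 to 10%. To explain our shortfall, the noise would have to be several times larger and happen to point downwards five times.

Could the viscosity method supply a shared bias instead? We have specified the linear regime, which takes care of shear thinning. A finite wavelength can also lower the apparent viscosity, but ours spans roughly fifteen molecular diameters, so we would expect a few percent, far short of thirty. That leaves the model as the likely source, and there is a sensible physical reason. Folding hydrogens into their carbons smooths the molecular surface, letting neighbours slide past more easily even when packing and cohesion are about right.

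So we can conclude that the model describes density well and surface tension reasonably well for these five liquids at 298–313 K, while systematically underestimating viscosity. Because the shortfall is similar throughout, it preserves their relative viscosities and should be useful for comparing solvents. We would expect diffusion to be too fast, by roughly 40% if it scales inversely with viscosity, so absolute transport predictions need correction or refitting. Any property used in fitting the parameters counts as a consistency check, and mixtures or salt solutions would need separate validation.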